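The brightest cells in a transport assay, dear student, are those making the most fluorescent cargo, and people like to discard them. Yet those are the cells that clearly slow down when the export protein SEC23A is depleted. Dimmer cells manage, probably because a related protein can carry a small workload.

Consider also a mildew protein that stops a plant receptor from killing its cell. Put the two together and you see nothing, since the receptor must first be provoked by a separate fungal trigger. Each protein reveals its importance only when given work to do. This brings me to your proposal.

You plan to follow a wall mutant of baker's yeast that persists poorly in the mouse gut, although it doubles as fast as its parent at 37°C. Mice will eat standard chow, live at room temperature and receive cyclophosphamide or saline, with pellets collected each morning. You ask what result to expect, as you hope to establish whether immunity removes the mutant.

Your flask may never have given the missing gene its work, and a gene tested that way will look expendable. The flask resembles the dim cells or the unprovoked receptor. The heavy workload may arrive after dark, when mice warm to around 37.8°C. A fungal mutant can be normal at 37°C and almost unable to grow at 38°C. Your case has a twist, too: cyclophosphamide can cool mice by about a degree. You may therefore see handsome, mutant-specific rescue whether or not immunity is involved.

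The evidence for thermal rescue is thin and comes from another fungus, so please check. Measure mutant growth relative to parent at 36, 37, 38 and 39°C, including agar spots and a complemented strain. Take core temperatures at night as well as by day. If the mutant falters within that range, add treated mice warmed to match the saline group. Rescue due to cooling should vanish in them.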